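A preparation that loses more from one group than another creates a difference of its own. Spin the debris out of a detergent-free worm extract, and membrane proteins go with it. If more of a protein sinks in a mutant, every replicate falsely suggests depletion.

Or dissect a crab's hormone store near the molt, when it tears easily. You can lose the small regions richest in one hormone while an evenly distributed control barely changes. Neither repetition nor that control exposes the loss.

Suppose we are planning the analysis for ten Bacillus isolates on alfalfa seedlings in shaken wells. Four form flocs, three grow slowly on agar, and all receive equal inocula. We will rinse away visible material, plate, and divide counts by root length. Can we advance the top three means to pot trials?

Look at what precedes the arithmetic. Our rinse, like the spin or dissection, removes an unequal share, because floc-formers can make thick biofilms that tear away. Root length, like the crab control, tells us nothing about that loss. We could eliminate excellent colonizers with beautifully small error bars.

Build two rankings instead. Use two slow dips throughout, with before-and-after images of spare roots. Get one ranking from direct counts. Get the other from initially sterile seedlings shaken for 48 hours beside colonized ones in fresh medium. Use at least six roots per isolate for each, comparing mean log counts per millimetre. Where rankings diverge and images show heavy loss, select chiefly on spread.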